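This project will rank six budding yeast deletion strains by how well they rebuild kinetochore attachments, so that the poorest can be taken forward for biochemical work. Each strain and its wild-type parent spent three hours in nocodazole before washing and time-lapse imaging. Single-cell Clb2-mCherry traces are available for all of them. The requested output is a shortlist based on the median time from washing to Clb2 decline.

These exits follow a prolonged arrest, after which even wild-type cells may slip past an active checkpoint more often than they satisfy it, despite washout. Clb2 decline marks only APC/C activation, so a strain that attaches badly but slips readily could rank well.

We will therefore reimage each strain with Mad2-GFP before shortlisting. Full degraders with Mad2 still localized at degradation onset will count as slipped, and the rest as satisfied. We will compare satisfaction frequency and timing, list arrested and partially degrading cells separately, and check candidates by marked-chromosome segregation.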